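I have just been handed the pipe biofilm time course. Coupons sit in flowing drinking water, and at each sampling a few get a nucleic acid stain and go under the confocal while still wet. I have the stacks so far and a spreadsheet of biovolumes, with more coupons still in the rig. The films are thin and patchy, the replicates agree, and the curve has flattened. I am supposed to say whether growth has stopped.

I can't tell yet. Even patchy films can contain clusters that stain only as shells, so cells could increase severalfold without adding bright voxels. My replicates would all share that error. I'll look for dark cores in XZ and YZ slices through the biggest clusters at every date. From now on, I'll also split each coupon, imaging one piece and measuring cells and intracellular ATP per area on the other. If those rise while biovolume stays flat and cores look hollow, I'll report growth and call biovolume a lower bound.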